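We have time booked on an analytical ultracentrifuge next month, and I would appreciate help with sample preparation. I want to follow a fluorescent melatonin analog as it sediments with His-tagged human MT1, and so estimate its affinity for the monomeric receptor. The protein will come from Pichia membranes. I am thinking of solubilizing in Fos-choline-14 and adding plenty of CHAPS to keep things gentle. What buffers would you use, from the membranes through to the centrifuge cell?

Keep both detergents, but cut the CHAPS to 0.1%. With Fos-choline-14 present, using 1% CHAPS for extraction and 0.5% for purification turns this receptor out as oligomers or aggregates, so you would be following the wrong species. Omitting CHAPS gives monomers that do not bind ligand, whereas 0.1% gives monomers that do. The benefit might come from lipids retained around the receptor, or partly from the extra cholesteryl hemisuccinate that accompanies the added detergent.

1. Suspend the membranes at 2 mg/mL protein and solubilize with 0.25% Fos-choline-14, 0.1% CHAPS and about 0.035% cholesteryl hemisuccinate. Spin out the insoluble material.

2. Capture the receptor on nickel resin. Wash and elute in 0.1% Fos-choline-14, 0.1% CHAPS and about 0.02% cholesteryl hemisuccinate. The CHAPS is deliberately far below its own critical micelle concentration of roughly 0.5%.

3. Run size exclusion in the same mixture and pool only the monomer fractions. If you inspect them by electron microscopy, measure the particles, since the larger assemblies can also appear quite homogeneous.

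4. Measure binding sites in the pool with a radioligand filtration assay. Expect roughly one receptor in ten to bind. Design the titration around that site concentration, because total protein would greatly overstate it.

5. Use the column buffer for all dilutions and reference solutions. Include a sample of fluorescent ligand without receptor to reveal any association with micelles, and one with receptor and excess melatonin to establish specificity.

6. Allow for bound detergent when assigning the sedimenting species, and fit the specific signal that travels with the monomer.

Should the centrifuge work force a buffer change, begin by leaving Fos-choline-14 fixed and looking for the least CHAPS that still supports binding. For next month's session, prepare the receptor in 0.1% of each detergent.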